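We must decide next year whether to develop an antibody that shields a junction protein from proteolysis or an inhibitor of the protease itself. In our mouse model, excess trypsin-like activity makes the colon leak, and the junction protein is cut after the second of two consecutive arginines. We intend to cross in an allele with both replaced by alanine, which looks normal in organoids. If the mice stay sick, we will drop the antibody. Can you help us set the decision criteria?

Revise the allele first. Losing both arginines could disable the junction protein and make the colon leak anyway, so you might abandon a good target. Normal-looking organoids do not rule this out.

Substitute glutamine for the second arginine alone. That may remove most of the cutting, though the supporting evidence covers only one protein. Then apply these criteria in order.

1. The allele must work. Compare otherwise normal homozygotes with wild types and with knockouts of substrate and protease, measuring survival, histology and permeability. Reject a line resembling the substrate knockout. Resemblance to the protease knockout suggests that some cleavage is necessary.
2. Cleavage must fall in diseased colon. From cleaved-to-intact ratios on one blot, calculate (disease − knock-in with disease) / (disease − healthy). Consider editing the other arginine only if this falls well short of one.
3. Rescue, scored before the allele causes trouble itself, supports the antibody.
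4. Without rescue, check substrate abundance and delete the protease in that cross. Recovery with no further drop in cleavage favors the inhibitor.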